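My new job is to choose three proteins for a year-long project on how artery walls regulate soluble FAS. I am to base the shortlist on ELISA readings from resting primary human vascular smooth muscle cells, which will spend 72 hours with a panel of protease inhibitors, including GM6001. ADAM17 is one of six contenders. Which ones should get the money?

My shortlist could lose a real contributor if I rank by drug response alone. GM6001 hardly lowers soluble FAS in these cells, but ADAM17 knockdown lowers it. So a weak response will send me to two independent shRNAs and a non-targeting control. I'll confirm depletion on a blot, then measure FAS in 72-hour medium and correct for cell number. A fall with both would support a role in release without proving cleavage. That is enough for a shortlist, so I'll allocate the money after that test.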